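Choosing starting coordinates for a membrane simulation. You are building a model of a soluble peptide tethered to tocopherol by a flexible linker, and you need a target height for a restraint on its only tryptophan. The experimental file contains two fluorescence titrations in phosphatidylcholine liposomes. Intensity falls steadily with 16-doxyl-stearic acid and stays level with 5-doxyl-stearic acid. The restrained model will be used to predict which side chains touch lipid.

Action: Leave the tryptophan unrestrained, because these titrations supply no target height. Start with tocopherol inside the bilayer and the peptide at the surface, labeled as a working model with depth undetermined.

Reason: A residue in the core should normally be quenched by both labels. Quenching by 16-doxyl alone can occur at the surface, probably when its chain bends upward. A core restraint could therefore manufacture the very contacts you hope to predict.

Checks: Request the following measurements before settling the placement.

1. Obtain acrylamide titrations in buffer and liposomes, with 290 nm excitation and an untagged control. The slope of unquenched over quenched intensity against concentration is Ksv. Retaining most of the buffer value indicates exposure.
2. Compare the emission spectra for a blue shift and brightening.
3. Establish binding separately, for example with di-8-ANEPPS, since unbound peptide is also accessible.
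4. Verify incorporation of both doxyl probes, as the bending explanation is inferred and incomplete.

Decision: Build a buried model only if strong acrylamide protection and spectral changes agree. For bound but accessible peptide, start tryptophan by the headgroups.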